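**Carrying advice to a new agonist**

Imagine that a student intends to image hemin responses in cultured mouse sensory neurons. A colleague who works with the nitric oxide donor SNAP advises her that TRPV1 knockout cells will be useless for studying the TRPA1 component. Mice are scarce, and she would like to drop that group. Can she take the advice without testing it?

She cannot. With SNAP, unsensitized neurons lacking TRPV1 do lose nearly all their TRPA1 responses, which acute TRPV1 inhibition mostly leaves intact. But laboratories using other agonists obtain different outcomes. Many knockout neurons respond to hemin or mustard oil, and an agonist's weakness is no guide.

She should keep the group and pilot hemin in knockouts, untreated wildtype cells, and wildtype cells given the TRPV1 antagonist BCTC at 1 µM three minutes beforehand. If deletion and inhibition match in both amplitude and responder count, she should use the knockouts normally.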